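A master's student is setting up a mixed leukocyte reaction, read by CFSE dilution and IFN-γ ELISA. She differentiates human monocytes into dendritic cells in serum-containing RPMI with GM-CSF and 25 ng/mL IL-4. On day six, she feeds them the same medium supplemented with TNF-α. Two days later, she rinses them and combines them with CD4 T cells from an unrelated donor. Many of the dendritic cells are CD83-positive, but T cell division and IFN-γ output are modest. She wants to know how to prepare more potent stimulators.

**Question 1. Which part of her preparation most likely limits the response?**

IL-4 was present during maturation. Although it drives differentiation, it counteracts TNF-α, leaving cells with less CD86, HLA-DR and inducible IL-12p70, and more IL-10. Such cells activate fewer T cells and may elicit half as much IFN-γ or less. Her final rinse comes after this has happened. Simply omitting IL-4 from the feed is also unlikely to suffice, because old medium remains and as little as 1 ng/mL suppresses the maturation marker CCR7.

**Question 2. What should she do on day six?**

She must remove the IL-4 before TNF-α goes in. She should gather both floating and attached cells, pellet them, discard the supernatant and give them two or three generous washes in RPMI without cytokines. She should then resuspend them in fresh RPMI containing 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, and harvest 48 hours later. The cells keep their viability and identity for that long without IL-4. IL-13 is an unsuitable replacement because it lowers CCR7 too.

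**Question 3. How can she tell whether the change worked?**

Donors differ, and support for this approach is limited to one laboratory's in vitro work. She should therefore repeat her reaction with three portions from each donor: immature, matured with IL-4, and matured without it. CD1a and DC-SIGN will confirm identity. CD83 alone can hide incomplete maturation, so she should add CCR7 and CD25, which roughly half the cells may coexpress after withdrawal.

To check migration, she can allow five hours across 8 µm pores toward 500–1000 ng/mL CCL21 in RPMI with 1% human albumin, subtracting each portion's medium-only count. To measure IL-12p70, she should first restimulate with soluble CD40L for 24 hours, as TNF-α alone rarely yields detectable amounts.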